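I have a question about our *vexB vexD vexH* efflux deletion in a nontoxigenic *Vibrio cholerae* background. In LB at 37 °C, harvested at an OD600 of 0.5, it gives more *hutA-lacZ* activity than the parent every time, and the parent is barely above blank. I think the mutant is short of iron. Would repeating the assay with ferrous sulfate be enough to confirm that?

This pattern can arise when cells without efflux retain vibriobactin, which apparently stresses the envelope and activates Cpx. CpxR then induces *hutA*, even while other Fur targets remain repressed. Iron turns Cpx off too, as does deleting *vibF*, so ferrous sulfate should lower your signal whichever explanation is right.

1. Delete *cpxR* in both the parent and the mutant.
2. Assay *hutA*, *irgA*, *tonB1* and *vibF* in all four strains under your present conditions. Include *cpxP* to follow Cpx activity.
3. Divide mutant activity by parent activity for each fusion, separately with and without CpxR.
4. Verify that the fusions detect limitation, including without CpxR, using about 130 µM dipyridyl for an hour, with and without equimolar iron.

The ratios decide the matter. If only *hutA* is elevated among the Fur targets and its ratio falls to about one without CpxR, report Cpx induction with no evidence of iron limitation in LB. If several stay elevated without CpxR, your interpretation gains support. Until then, iron status is undetermined and Cpx is the likelier cause.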